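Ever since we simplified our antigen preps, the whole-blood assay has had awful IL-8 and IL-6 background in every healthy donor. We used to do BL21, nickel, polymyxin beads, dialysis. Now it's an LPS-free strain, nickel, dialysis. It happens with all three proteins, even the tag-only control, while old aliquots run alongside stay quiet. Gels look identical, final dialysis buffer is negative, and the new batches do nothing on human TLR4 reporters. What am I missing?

Most likely you still need the polymyxin beads. LPS-free strains still make lipoproteins, which carry through nickel columns and dialysis and stimulate blood through TLR2 at levels invisible on a gel. Your TLR4 reporters won't see them. Polymyxin can strongly reduce the background, possibly because lipoproteins follow the remaining LPS precursor, lipid IVA, onto the beads. The active tag-only control and quiet buffer both point to something carried over from the host.

Cleanup may be incomplete, so try a small portion first. Wash 200 µl of resin per milligram of protein twice with endotoxin-free PBS, then mix with protein at 1 mg/mL for 8 hours at room temperature, if it is stable. Remove the beads, remeasure, and compare treated and untreated samples in blood at matched protein concentration. If it goes quiet, simply restore that step.

For a reporter check, titrate old, new and treated batches on CD14-rich monocytic cells, such as THP-1 reporters with added TLR4, MD2 and CD14, with buffer, ultrapure LPS and Pam3CSK4 controls. Other reporters can detect Pam3CSK4 well yet respond weakly to these contaminants, probably because CD14 amplifies the response. To confirm TLR2, try blocking antibody against an isotype control in blood, bearing in mind that inhibition may be partial.

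If activity remains, try fresh resin, or wash the nickel-bound protein with about 50 column volumes of cold buffer containing 0.1% Triton X-114, then at least 20 without detergent before eluting. If that falls short, try two or three rounds of 1% Triton X-114 phase separation followed by ion exchange or size exclusion, or switch to mammalian expression. Hydrophobic antigens can be lost into the detergent phase, so check recovery. Work this out on the tag-only control to save antigen, and spike a cleaned sample with Pam3CSK4 to make sure leftover detergent isn't silencing the cells.

If neither cleanup nor TLR2 blocking helps, consider other host material, chiefly nucleic acids or peptidoglycan. An A260/A280 ratio well above 0.6 suggests nucleic acid, which calls for nuclease treatment and a 1 M NaCl wash. NOD reporters can flag peptidoglycan fragments.

If you need antigen urgently, go back to the complete BL21 process. Whichever route you keep, screen each batch in blood from two or three healthy donors against an old aliquot before use.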